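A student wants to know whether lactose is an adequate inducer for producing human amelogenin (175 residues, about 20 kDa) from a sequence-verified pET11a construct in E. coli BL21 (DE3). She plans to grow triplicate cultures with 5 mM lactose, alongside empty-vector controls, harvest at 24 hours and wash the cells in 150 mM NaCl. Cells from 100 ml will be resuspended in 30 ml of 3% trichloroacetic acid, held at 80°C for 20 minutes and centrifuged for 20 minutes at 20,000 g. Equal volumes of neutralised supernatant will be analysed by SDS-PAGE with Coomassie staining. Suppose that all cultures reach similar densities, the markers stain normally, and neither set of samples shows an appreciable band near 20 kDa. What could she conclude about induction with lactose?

The gel shows only protein that stayed soluble in hot acid. Would amelogenin do so? It tolerates heating in dilute acetic acid, which allows selective extraction, but trichloroacetic acid is a powerful protein precipitant. At 3%, roughly 0.18 M, it is likely to send amelogenin into the pellet with the host proteins. Induced and empty-vector supernatants would then look alike even with excellent expression, and normal markers validate only the electrophoresis and staining.

She should run whole cells lysed directly in SDS sample buffer, include an IPTG-induced comparison, and repeat the extraction with 3% acetic acid. From the present gel, she cannot conclude whether lactose is an adequate inducer.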